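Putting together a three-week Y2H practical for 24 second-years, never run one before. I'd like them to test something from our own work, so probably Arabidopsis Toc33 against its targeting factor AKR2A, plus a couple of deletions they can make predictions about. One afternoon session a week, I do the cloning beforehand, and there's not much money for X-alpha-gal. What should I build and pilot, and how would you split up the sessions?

Pilot full-length Toc33 first, because its C-terminal anchor is probably part of what AKR2A recognises, and tail-anchored proteins can still activate GAL4 reporters. Build full-length, anchorless and tail-only Toc33, plus AKR2A, in both pGBKT7 and pGADT7. Check autoactivation and expression, and keep the cleaner orientation. Check that the anchored constructs aren't simply sticky by pairing them with an unrelated tail-anchored protein. If nothing works, teach with p53 and large T antigen, keeping Toc33 as the unknown.

Skip X-alpha-gal, since Y2HGold or AH109 gives you histidine and adenine selection.

In week one, twelve pairs record predictions and co-transform, including empty vector and p53/T controls. In week two, they spot tenfold dilutions on -Leu/-Trp, -Leu/-Trp/-His and quadruple dropout. In week three, they score and discuss why a negative needn't mean no binding.

Refrigerate plates after three to four days at 30°C, and keep spare transformants ready.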